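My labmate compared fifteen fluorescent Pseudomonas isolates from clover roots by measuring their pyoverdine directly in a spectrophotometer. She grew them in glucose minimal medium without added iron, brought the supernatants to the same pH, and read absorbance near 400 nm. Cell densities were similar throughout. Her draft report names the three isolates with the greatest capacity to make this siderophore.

Her result applies only to glucose. Carbon source changes how much pyoverdine cells secrete, whichever instrument measures it. Output can differ roughly twofold even with similar growth, enough to reorder her list. She should culture every isolate on glucose and succinate separately at the same time, ideally with a third substrate, and blank each against its own medium. Succinate often favors pseudomonads, but it is not reliably best, so both are needed. She can then choose her three by each isolate's highest reading, dismissing none on a single substrate.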